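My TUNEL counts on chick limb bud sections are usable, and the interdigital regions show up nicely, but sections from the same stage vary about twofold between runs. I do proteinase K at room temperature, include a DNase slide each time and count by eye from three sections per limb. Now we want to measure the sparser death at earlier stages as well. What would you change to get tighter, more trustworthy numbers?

I'd standardize the proteinase K step first, since room temperature digestion is the likeliest source of variation between runs. Your DNase slide won't reveal this, because it stays strongly positive even when sensitivity drops.

1. Fix for a constant time, and digest with single-use enzyme aliquots at a controlled temperature. Try 10 µg/ml at 25 °C for 5, 10 and 15 minutes, choosing a time on the signal plateau. Keep the TdT step at 60 minutes at 37 °C.
2. Include sections from one reference interdigital block in every run, plus a control without TdT. Spread each stage across runs so that batch can't masquerade as biology.
3. Sample more of each limb. Early death is patchy, so three sections can miss it. Take every fifth section from a random start, aiming for at least 100 positive cells per limb where possible.
4. Count blind on images, relative to DAPI nuclei or area, with a fixed rule for clustered fragments. Watch for autofluorescent red blood cells.
5. Use about five or six embryos per Hamburger-Hamilton stage, treating each embryo as one replicate.

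Before collecting more, stain neighboring sections in separate runs and recount them blind. If they agree, sampling or staging is the bigger problem. For early buds, whole-mount LysoTracker shows where to section, and cleaved caspase-3 staining provides an independent check.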